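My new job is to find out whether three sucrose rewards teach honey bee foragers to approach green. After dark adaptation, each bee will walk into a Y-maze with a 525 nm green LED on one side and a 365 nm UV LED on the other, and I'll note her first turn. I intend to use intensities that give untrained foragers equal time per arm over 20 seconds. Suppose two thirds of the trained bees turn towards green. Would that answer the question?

I'd expect that much without training. UV matched on time gets only about a third of first entries, then makes up the difference later. I therefore need to calibrate on first turns, trying several intensity ratios with the trial fixed at 20 seconds. I'll confirm the setting in new foragers, examining first turns and second-by-second position separately. My controls will get the same three light presentations without paired sucrose, because exposure itself shifts preference. I'll conclude that the bees learned only if they choose green reliably more often than those controls.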